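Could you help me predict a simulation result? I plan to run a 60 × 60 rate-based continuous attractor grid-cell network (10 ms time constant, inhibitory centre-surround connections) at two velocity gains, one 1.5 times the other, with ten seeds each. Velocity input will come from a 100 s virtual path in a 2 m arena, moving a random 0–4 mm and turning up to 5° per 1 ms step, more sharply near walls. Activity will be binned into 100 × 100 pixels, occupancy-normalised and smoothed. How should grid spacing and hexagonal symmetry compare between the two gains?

The velocity gain sets how far the activity lattice slides across the sheet per metre travelled, while the recurrent connections set its shape and period. A neuron fires again whenever the lattice has moved one period, so spacing should vary inversely with gain.

If that prediction failed despite consistent seeds, I would suspect the path, since every run shares its statistics. It averages 2 m/s, far faster than a foraging rat, and the lattice might lag or reach a speed limit, particularly at the higher gain. However, the animal moves only about 2 cm per time constant, and the step-to-step speed fluctuations largely average out over that interval. For an illustrative spacing of 50 cm, the lattice moves about 4% of a period per time constant, or 6% at the higher gain. Lag would have to approach a field's width to wreck the maps. Mild saturation could trim the spacing ratio, but losing the pattern is unlikely at gains that give several fields across the arena.

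The other concern is whether 100 s samples enough space. Here the speed helps, because you cover about 200 m, as much as a rat travelling at 20 cm/s covers in 17 minutes. That gives roughly one crossing per 2 cm pixel, so perhaps a third will be unvisited. Those gaps will mostly be a few centimetres wide, against spacings of tens of centimetres. Smoothing handles them, provided they are treated as missing data, and normalisation handles uneven occupancy near walls.

I expect the higher gain to give about two-thirds the spacing, with proportionally smaller fields and roughly 2.25 times as many in the arena. Both gains should give clear hexagonal grids with similar grid scores. Orientation and phase may vary between seeds, and small score differences may reflect how many fields fit in the arena.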